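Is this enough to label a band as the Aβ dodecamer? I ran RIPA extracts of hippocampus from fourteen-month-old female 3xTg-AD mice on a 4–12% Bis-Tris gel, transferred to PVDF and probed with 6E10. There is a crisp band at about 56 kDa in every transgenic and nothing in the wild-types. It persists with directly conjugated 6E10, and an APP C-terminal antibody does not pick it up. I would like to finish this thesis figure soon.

Labeling it now risks presenting a tau-related band as Aβ. Your mice also make mutant human tau, and hippocampus from tau transgenics with no human APP can light up at around 55 kDa with 6E10. If the antibody is recognizing tau, you would expect exactly your results with wild-type, conjugated primary and the C-terminal antibody.

The lane you most need is a tau-only mouse. Ask for JNPL3 or rTg4510 hippocampus, since both carry P301L, as close in age as possible, and use your RIPA protocol. Rerun with that, an APP-only mouse, wild-type and synthetic Aβ. Make two replicate membranes, one for secondary alone and one for total human tau. A negative control lane is convincing only if its tau level at least matches yours.

If the band turns up without human APP, mark yours as unidentified and don't count it or correct it by subtraction, as expression differs across strains. Then try tau immunodepletion against a mock, and Aβ end-specific antibodies.

This has only been noticed incidentally in PS19, without proof that it is tau, so your band could still be Aβ.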